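Replacing lysine 78 with isoleucine earns the enzyme LKB1 the label "kinase-dead". The mutant still restores gene expression in cells lacking LKB1, probably through leftover catalysis, so that function can be mistaken for one needing no catalysis.

A light-inducible RNA editor can also work when nominally off. Darkness limits recruitment to the target, but the plentiful, hyperactive enzyme edits unaided. Both supposed blanks leave room for activity that the system can amplify.

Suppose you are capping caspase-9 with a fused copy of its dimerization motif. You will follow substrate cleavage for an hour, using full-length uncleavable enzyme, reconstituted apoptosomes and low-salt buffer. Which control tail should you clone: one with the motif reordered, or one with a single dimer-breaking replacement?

The replacement resembles the LKB1 mutation in leaving most of the working structure, while the tether, like the editor's overexpression, may provide concentration enough to offset the defect. The control could therefore inhibit, and you would reject a genuine block.

In this assay a point-mutant tail can remove essentially all activity, probably by binding the unmutated site. Stronger self-association may reinforce that binding instead of displacing it. Use the reordered tail as follows.

1. Scramble the motif, keeping its composition and taking key contacts out of register.
2. Give both fusions the same flexible six-residue linker.
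3. Assay unfused, native-tail and scrambled-tail proteins at equal concentrations under your exact conditions.
4. Accept specificity if the native tail inhibits and the scramble equals unfused enzyme. If the scramble inhibits, test another scramble and the linker alone.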